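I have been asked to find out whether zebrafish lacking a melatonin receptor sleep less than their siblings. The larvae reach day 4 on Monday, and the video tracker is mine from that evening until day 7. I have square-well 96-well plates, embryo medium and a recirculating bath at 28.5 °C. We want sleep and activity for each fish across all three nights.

My instinct is to leave the wells open for air and top them up each morning. But water leaves while salt stays, so losing a fifth of the volume would raise salinity by a quarter. Each top-up would abruptly reverse that and disturb the fish.

I will seal the plate instead. Despite my worry about oxygen, larvae this age show no evident harm. Their behavior reportedly holds up better, though the gain is unmeasured and the salt explanation untested.

On Monday I will load one larva per well, fill to the rim with about 650 µL, dry the rims and press optical qPCR film around every well. Bubbles can confuse tracking, so I will log and exclude those wells. A pilot plate beforehand will tell me how many spare fish to load.

I will set thresholds through the film, checking against video in light and darkness. There will be no feeding or refilling. On day 7, I will drop any further wells with bubbles or leaks, score inactivity lasting at least a minute as sleep, and confirm that controls kept their daytime vigor.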